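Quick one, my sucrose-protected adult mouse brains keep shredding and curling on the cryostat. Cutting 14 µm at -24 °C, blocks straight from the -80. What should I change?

Your tissue is most likely too cold. A block from the -80 stays brittle inside well after its surface warms, and -24 °C is on the cold side for brain. Leave it in the chamber for 45 to 60 minutes and cut at -18 to -20 °C. Your 14 µm thickness is fine.

For a quick check, rest a gloved thumb on the block face for a few seconds, with the wheel locked and blade guarded. If the next couple of sections improve, temperature is the problem. If they start bunching or sticking, you've gone too warm.

If trouble persists, work through these in order.

1. Change the blade, especially if tears recur in the same place. Let the new one chill, tighten the blade and chuck clamps, and use the holder's recommended clearance angle.
2. Adjust the anti-roll plate if sections are intact but still curl. It should be clean, cold, unchipped and parallel to the blade, projecting just beyond the edge. Alternatively, leave a few millimetres of OCT around the brain and guide that border with a chilled brush while cutting slowly and steadily.
3. Suspect incomplete cryoprotection or slow freezing if the OCT cuts cleanly but the brain crumbles or looks full of holes. Let the next brains sink fully in 30% sucrose at 4 °C, usually two to three days, then freeze in isopentane on dry ice.
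4. Suspect leftover surface sucrose if the brain separates from the OCT. Next time, blot it and let it sit in OCT for 20 to 30 minutes before freezing.

To rescue stubborn blocks, try 20 to 25 µm on slides, or 30 to 40 µm free-floating sections if your staining allows. Dial everything in on a region you don't need, then collect onto room-temperature charged slides and dry them for at least 30 minutes so the sections stay on.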